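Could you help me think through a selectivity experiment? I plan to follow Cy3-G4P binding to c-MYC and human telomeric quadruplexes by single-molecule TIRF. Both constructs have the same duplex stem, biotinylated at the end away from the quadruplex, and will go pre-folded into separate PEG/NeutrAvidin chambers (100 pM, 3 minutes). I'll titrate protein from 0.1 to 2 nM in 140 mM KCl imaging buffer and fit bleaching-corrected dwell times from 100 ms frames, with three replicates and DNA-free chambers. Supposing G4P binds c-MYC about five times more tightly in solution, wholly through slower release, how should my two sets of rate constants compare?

Surface dwell-time analysis is best established for small, stable nucleic acid sites that project into solution and bind one protein at a time. It relies on the site remaining accessible, keeping a consistent structure, and holding its partner for longer than a few frames.

Tethering could violate the first condition by shielding or distorting the quadruplex. Here, however, the biotin is at the far end of a stiff duplex, PEG suppresses adsorption, and G4P is small. The loading conditions should also leave molecules far too sparse for one protein to bridge. Any modest slowing of access should affect both constructs similarly. Erasing the selectivity would require a roughly fivefold effect specific to one quadruplex, which this shared geometry gives little reason to expect.

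Structural uniformity is less exact. Both sequences remain folded in 140 mM KCl, but c-MYC is predominantly parallel, whereas telomeric DNA populates several folds that G4P may bind differently. The telomeric dwell distribution could therefore need two exponentials. The same mixture contributes to the solution affinity, so this would complicate fitting without being likely to reverse the comparison.

The time window also looks reasonable. As a rough illustration, nanomolar affinity with an association constant of 10⁷ to 10⁸ M⁻¹ s⁻¹ implies dwells of seconds to tens of seconds or more, well above 100 ms. Bleaching would shorten the c-MYC events most, but the planned correction handles this unless bleaching greatly outpaces release.

The two association rate constants should therefore be similar, and the dissociation rate constant should be about five times smaller for c-MYC. Binding frequency per unoccupied DNA should rise linearly with protein concentration, with similar slopes. Corrected mean dwell times should be independent of concentration and about five times longer on c-MYC, giving a Kd, calculated as koff/kon, about one fifth of the telomeric value.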